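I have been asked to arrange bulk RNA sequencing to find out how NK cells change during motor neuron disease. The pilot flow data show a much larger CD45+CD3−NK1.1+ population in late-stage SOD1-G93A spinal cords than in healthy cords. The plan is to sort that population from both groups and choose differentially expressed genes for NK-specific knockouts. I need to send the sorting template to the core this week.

My gene list will depend on which cells land in the tube. In diseased cord from this model, that gate can collect microglia and CD45-high F4/80+ myeloid cells. Microglia increase Klrb1c, the NK1.1 transcript, so they probably make the antigen, and better blocking will not keep them out. The extra events might contain no extra lymphocytes. I could mistake a changed cell mixture for NK activation and knock out myeloid genes in the wrong lineage.

I will rebuild the template around lineage. From live cells, I will collect CD45-intermediate CX3CR1+ microglia and CD45-high macrophages separately. My NK tube will take CD45-high CX3CR1−F4/80−CD3−NK1.1+NKp46+CD49b+ cells, with CD49a to flag type 1 innate lymphoid cells. I will leave CD11b out of the dump channel because mature NK cells express it.

The evidence is modest, and some labs do find NK infiltration, so I need my own check. Before booking sequencing, I will run the expanded panel, backgate the old population onto CD45 versus CX3CR1, and measure Klrb1c in the myeloid fractions.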